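Would more samples rescue a test that can't see its target? Examine a hundred scabies slides, counting only intact mites, eggs and droppings, and you will keep overlooking those that hold just severed legs or split shells.

Or take cell-surface sugars, where antithrombin binding reports a certain sulfate group. It recognises only some settings of that group, so repeated blank results can conceal plenty. Both tests consistently miss particular forms.

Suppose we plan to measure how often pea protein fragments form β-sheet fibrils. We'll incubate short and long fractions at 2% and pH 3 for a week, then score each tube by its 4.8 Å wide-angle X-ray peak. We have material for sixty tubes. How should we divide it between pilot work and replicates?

Notice that two different populations share one narrow scoring rule. If either adopts a form outside that rule, every replicate inherits the bias. Our peak is the intact mite, or the antithrombin site, and we might precisely underestimate one fraction's success.

Certain short peptides build β-sheet fibrils without that reflection, possibly by packing obliquely. Their peak near 6 Å may be a stacking distance, below the expected 8–12 Å. For pea fragments, we must find out. Spend a few tubes per fraction first, made in D₂O, on scattering, infrared and cryo-electron microscopy at the same age. If peakless tubes contain fibrils and a narrow 1620 cm⁻¹ band, score the remaining replicates by infrared, with imaging to confirm fibrils.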